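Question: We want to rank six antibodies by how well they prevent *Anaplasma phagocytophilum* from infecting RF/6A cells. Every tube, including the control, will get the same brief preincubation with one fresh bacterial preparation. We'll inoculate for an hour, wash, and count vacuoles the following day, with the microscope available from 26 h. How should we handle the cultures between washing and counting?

Best answer: People usually worry about bacteria losing infectivity during preincubation, but your control shares that wait.

The harder problem is that your treatment acts in the first hour and is scored a day later. Whenever a process runs on unwatched, later events can overwrite early differences. T cell receptors of very different sensitivity can look identical overnight, because the weaker one's activation marker catches up.

Your record of each successful infection is a vacuole, and that record gets overwritten. In RF/6A cells, vacuoles begin discharging bacteria at about 18 h, so originals vanish while secondary ones form nearby. Untreated counts at 26 h are about fourfold low. You can't assume that every well is distorted equally, so close antibodies could be misranked.

Wash into antibiotic-free medium, then add chloramphenicol to 105 µM (34 µg/ml) in all wells at 16 h. This blocks release and holds the infection to one round. Leave it on, fix at 24–26 h in ice-cold methanol for 10 min, and count vacuoles positive for both DAPI and the bacterial protein P44. Express each count relative to the control.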